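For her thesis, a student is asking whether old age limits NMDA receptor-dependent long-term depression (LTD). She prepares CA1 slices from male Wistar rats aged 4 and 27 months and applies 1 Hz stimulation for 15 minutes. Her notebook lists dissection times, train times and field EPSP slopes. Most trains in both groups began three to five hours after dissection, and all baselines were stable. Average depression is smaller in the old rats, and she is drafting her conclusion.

**1. Why can she not yet conclude that capacity declines?**

Her slices were probably still gaining the ability to express LTD. This takes hours after dissection and proceeds more slowly in aged tissue, whatever the baseline looks like. Around hour four, old slices may give half the adult depression or less, yet nearly catch up two hours later. Matching times leaves that lag intact, and pooling times conceals it.

**2. How should she run the comparison?**

The essential change is to begin trains 5–7 hours after dissection, with times balanced between ages, since a group tested later gains an advantage. One rig will manage about two slices.

She should store slices for at least five hours at 28–30°C in carbogenated solution made with 124 mM NaCl, 3.5 mM KCl, 2.5 mM CaCl₂, 1.5 mM MgSO₄, 26.2 mM NaHCO₃, 1.2 mM NaH₂PO₄ and 11 mM glucose. This keeps calcium/magnesium above 1.5, whereas a ratio of 1 makes LTD late and weak. Each slice is then submerged in the same solution at 25–28°C for at least 10 minutes of stabilization and at least 10 of baseline, followed by the 900 pulses. Percentage LTD equals 100 × (1 − slope 30–40 minutes afterward / baseline slope).

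**3. What checks does her conclusion need?**

The window has support from only one laboratory and may shift with warmer recordings or higher calcium. She needs a pilot graph of LTD against time since dissection showing a plateau at both ages, and a test of the age-by-time interaction that nests slices within rats. She should also show that 80 µM D-APV prevents LTD in her chosen window.

Separate slices given 100 µM D-serine can test whether weak co-agonist site activation underlies the early deficit. Routine use would distort the comparison, because late aged LTD can then exceed adult LTD.

Her thesis should give the 3–5 and 5–7 hour results individually, since waiting could hide a deficit that matters in life.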